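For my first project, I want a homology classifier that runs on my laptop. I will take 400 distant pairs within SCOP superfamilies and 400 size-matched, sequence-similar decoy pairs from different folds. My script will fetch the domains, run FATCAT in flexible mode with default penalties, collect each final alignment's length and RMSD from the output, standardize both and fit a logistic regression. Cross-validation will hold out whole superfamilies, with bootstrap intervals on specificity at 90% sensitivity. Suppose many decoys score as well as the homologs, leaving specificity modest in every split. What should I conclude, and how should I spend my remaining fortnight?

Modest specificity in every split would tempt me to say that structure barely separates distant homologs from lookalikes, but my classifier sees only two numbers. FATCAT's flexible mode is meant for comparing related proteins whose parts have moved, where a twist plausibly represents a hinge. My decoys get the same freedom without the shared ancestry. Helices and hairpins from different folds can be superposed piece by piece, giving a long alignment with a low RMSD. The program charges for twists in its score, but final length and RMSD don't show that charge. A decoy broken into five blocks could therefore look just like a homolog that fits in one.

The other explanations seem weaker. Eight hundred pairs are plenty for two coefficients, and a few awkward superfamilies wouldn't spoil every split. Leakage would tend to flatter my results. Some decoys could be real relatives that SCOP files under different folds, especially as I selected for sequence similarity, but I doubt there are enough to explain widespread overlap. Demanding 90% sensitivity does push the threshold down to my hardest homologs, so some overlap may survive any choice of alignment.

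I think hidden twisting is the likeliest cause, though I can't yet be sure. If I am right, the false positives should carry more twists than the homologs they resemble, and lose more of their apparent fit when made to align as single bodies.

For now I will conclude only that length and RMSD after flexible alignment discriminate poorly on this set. Before giving up flexibility, I should ask what I would lose with it. Distant relatives have shifted helices and sheets, and twists help find their corresponding residues. The suspected harm comes afterwards, when RMSD is measured on the rearranged pieces and no longer reflects how they were originally packed. I can keep the useful step and replace the other.

For all 800 pairs, I will retain FATCAT's matched residues, return to the untouched coordinates and calculate RMSD after one least-squares superposition of every matched Cα atom. I will allow no pruning of outliers, which would conceal the misplaced pieces again. Alignment length stays the same, so any change in performance will come from how the fit is scored.

That should take the first week. In the second I will retrain on identical splits, compare the two RMSDs by specificity at 90% sensitivity, and write up with bootstrap intervals. I expect improvement but cannot predict its size, and I will examine any homologs that worsen sharply for real hinges.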